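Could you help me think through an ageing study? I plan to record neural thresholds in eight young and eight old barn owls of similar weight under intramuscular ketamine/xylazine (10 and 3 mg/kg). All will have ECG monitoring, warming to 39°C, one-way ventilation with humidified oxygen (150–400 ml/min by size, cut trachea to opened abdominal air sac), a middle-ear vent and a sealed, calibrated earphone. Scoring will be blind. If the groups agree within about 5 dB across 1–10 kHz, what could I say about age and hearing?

An owl in this preparation loses muscle tone and temperature control within minutes of injection, then spends hours with oxygen flowing through its lungs. Its cochlea needs warmth, oxygen and circulation throughout. Warming and ventilation supply the first two, while the ECG reveals serious bradycardia. The vent prevents gas absorption from creating negative middle-ear pressure, and ketamine/xylazine largely spares peripheral auditory responses.

One concern is that continuous flow washes out carbon dioxide and makes the bird alkalotic. However, the flow is of roughly the same order as normal ventilation, and moderate hypocapnia should have little effect on thresholds. To conceal an age-related loss of 15–20 dB, it would have to impair young ears that much more than old ones. This is unlikely in similarly sized birds treated alike, and repeating an early threshold at the end would reveal drift.

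An old owl could also have lost some nerve fibres or synapses while retaining enough sensitive ones to respond at threshold. That limits the claim to sensitivity without undermining the measurement.

The ear should therefore still be close to its normal state when measured. Agreement within about 5 dB, with confidence intervals excluding substantial loss, would support the conclusion that barn owls retain neural auditory sensitivity across 1–10 kHz up to the ages tested. This contrasts with typical mammalian high-frequency loss and fits the avian capacity for hair-cell replacement, although it would not demonstrate regeneration, preserved sound localisation or preserved hearing in noise.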